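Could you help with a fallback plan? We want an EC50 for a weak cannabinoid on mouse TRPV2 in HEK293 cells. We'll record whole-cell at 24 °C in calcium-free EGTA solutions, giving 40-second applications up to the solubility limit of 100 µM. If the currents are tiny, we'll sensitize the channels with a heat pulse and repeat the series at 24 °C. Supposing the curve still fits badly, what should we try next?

Most people would blame calcium-dependent desensitization, but your solutions take care of that.

I would look at the pairing of a timed exposure with a feeble stimulus that you cannot increase. Enlarging a response doesn't ensure that it finishes in time, and anything measured while still climbing is underestimated. Your heat pulse could give handsome currents that are all unfinished at 40 seconds. If the low doses lag most, you would conclude that the compound is less potent than it is.

In rat TRPV2, responses to a weak cannabinoid can remain far from steady after minutes at room temperature, even with heat priming. What works there, for unknown reasons, is priming followed by warm recording. For mouse, this is only a suspicion, so first hold one concentration on a primed cell for several minutes.

If the current keeps growing, take a fresh coverslip and try the rat procedure. Give one agonist-free ramp to about 60 °C at 5 °C/s, holding at −70 mV, then keep the perfusate at 42 °C. Confirm that the ramp activates your channel, and that 42 °C is below its threshold and gives a stable baseline. Then run the ascending series at that temperature, letting each response level off before you move on.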